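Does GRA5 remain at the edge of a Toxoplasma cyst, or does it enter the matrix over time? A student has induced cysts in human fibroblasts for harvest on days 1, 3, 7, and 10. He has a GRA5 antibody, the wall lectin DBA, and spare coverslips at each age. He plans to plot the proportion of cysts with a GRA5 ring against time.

A ring appears only when protein is present, survives processing, and meets antibody. A missing ring therefore implies movement only after extraction and poor access are excluded.

Survival depends on age. With 0.01% saponin in every buffer, expect roughly half of the oldest cysts to lose their ring, although this may vary by strain. It follows that exposure must be brief. After 10 minutes in 4% paraformaldehyde and a 0.1 M glycine quench, apply 0.01% saponin for 10 minutes, rinse, and never add detergent again.

Brief exposure costs access, leaving walls at days 1 to 3 without DBA staining. Every age thus needs two further coverslips, blocked for 30 minutes at room temperature and stained with detergent present. Use 0.01% saponin to reveal day-3 walls, and 0.2% Triton X-100 to reveal day-1 walls and control for extraction.

The denominator must also be independent of DBA, so identify cysts by transmitted light and a bradyzoite marker. Plot ring-positive cysts divided by imaged cysts for each treatment. If the pulse curve stays level while the continuous saponin curve falls, suspect extraction.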